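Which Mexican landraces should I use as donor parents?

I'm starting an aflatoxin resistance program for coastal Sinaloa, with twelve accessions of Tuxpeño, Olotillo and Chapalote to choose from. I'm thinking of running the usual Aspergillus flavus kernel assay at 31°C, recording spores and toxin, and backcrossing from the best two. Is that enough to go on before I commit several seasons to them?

For that climate, run the assay at 35°C as well. A landrace can look excellent at 31°C and then match a susceptible landrace for toxin at 35°C. So far this applies to one Tabloncillo accession with one isolate, and only testing will tell you about your twelve.

Use whole, viable kernels at 25% moisture, with a susceptible check, and inoculate with a local toxigenic isolate at about 350,000 spores per gram. Give each entry three 10 g flasks per temperature for five days. Base your choice on measured aflatoxin, since spore counts can stay reassuringly low when resistance fails.

Is this sure to get you better donors? No. The hot assay does reveal a failure that the standard one misses, but it hasn't been shown to pick parents that do better in fields or stores.

Still, it costs only another set of flasks, against seasons of backcrossing. Pass over accessions that shoot up from their 31°C level toward the check, and cross from those that stay low at 35°C while the check is high.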